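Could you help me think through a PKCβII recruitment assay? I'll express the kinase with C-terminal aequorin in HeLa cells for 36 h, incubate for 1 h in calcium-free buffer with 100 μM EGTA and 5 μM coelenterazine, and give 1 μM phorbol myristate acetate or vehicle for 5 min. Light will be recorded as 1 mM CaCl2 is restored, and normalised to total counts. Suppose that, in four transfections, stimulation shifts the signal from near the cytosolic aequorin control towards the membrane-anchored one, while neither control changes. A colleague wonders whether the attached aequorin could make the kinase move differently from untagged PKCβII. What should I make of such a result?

The assay relies on calcium re-entry raising the concentration beneath the plasma membrane above that in the bulk cytosol, so recruited aequorin burns a larger fraction of its total. Phorbol ester could alter calcium entry or extrusion and change the light without moving the kinase. However, an effect large enough to explain the shift should appear in at least one control, and neither changes.

The tag deserves consideration because aequorin adds about 22 kDa near the kinase's regulatory tail. Recruitment, though, is driven by the N-terminal C1 and C2 domains, and PKCβII generally tolerates similarly sized fluorescent tags. Steric hindrance would weaken or delay a response, making it chiefly a concern for a negative result. To create this positive result, soluble aequorin would have to confer phorbol-dependent membrane binding, which the cytosolic control argues against. The movement also matches the established behaviour of the native kinase.

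Calcium depletion could slow recruitment by removing help from the C2 domain, while readdition could itself recruit some kinase. However, 1 μM phorbol ester is a strong C1 stimulus, and vehicle cells receive the same calcium, so the difference remains attributable to stimulation.

The result is good evidence of phorbol-induced PKCβII recruitment to the plasma membrane. The tag might modestly affect its speed or extent, but is unlikely to explain its occurrence or direction. Comparison with untagged kinase by immunostaining or fractionation would be needed only to claim native kinetics or an exact recruited fraction.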